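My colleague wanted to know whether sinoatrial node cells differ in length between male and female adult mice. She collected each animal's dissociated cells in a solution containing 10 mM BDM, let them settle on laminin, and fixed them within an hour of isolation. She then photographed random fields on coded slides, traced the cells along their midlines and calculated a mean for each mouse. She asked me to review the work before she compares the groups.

Loss of shape in these cells builds up with time in culture. After roughly 40 hours in 10 mM BDM, whole fields are generally shorter and rounder, much as in plain medium, even though occasional cells look newly isolated. Work on that timescale calls for 20 µM (S)-nitro-blebbistatin, which holds both length and the proportion of spindles. About 6.5 µM blebbistatin also holds length, at the cost of some spindles. Laboratories do not all agree on this, so anyone culturing the cells should check random fields at the start and end, counting rounded cells too.

Her cells, however, were fixed within an hour. They had no culture period in which to deteriorate, and their lengths are those of fresh cells. She has no reason to change the solution or repeat the isolations.

She should go ahead and compare the groups, using each mouse as one observation and reporting the difference with its confidence interval. Her random fields and coded slides are appropriate, and her methods should state, as usual, which cells qualified for tracing.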